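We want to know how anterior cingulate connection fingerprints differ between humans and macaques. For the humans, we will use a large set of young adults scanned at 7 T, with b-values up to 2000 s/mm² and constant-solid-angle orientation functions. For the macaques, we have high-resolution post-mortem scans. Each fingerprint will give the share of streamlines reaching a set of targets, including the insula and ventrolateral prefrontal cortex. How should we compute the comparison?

Start from how a fingerprint is made. At voxel v, a streamline favors direction d according to the amplitude F(v,d). Its odds of taking a lateral direction L over an anterior–posterior direction A therefore depend on F(v,L)/F(v,A).

In human deep frontal white matter, A dominates, so few streamlines reach the insula or ventrolateral prefrontal cortex. High-resolution post-mortem macaque scans show both routes unaided. A direct comparison could thus turn a tracking failure into a species difference.

To change the odds, align the human subjects, compute the across-subject standard deviation SD(v,d), and set

F′(v,d) = F(v,d) / SD(v,d).

The ratio is now multiplied by SD(v,A)/SD(v,L), so lateral travel gains wherever its amplitude varies less between people. The division usually recovers the routes, though it may do so merely by flattening the functions.

If your ordinary human tracking lacks these routes, apply the formula in native space within the deep frontal crossing, floor near-zero SDs, restore voxel totals and retrack with unchanged settings. Present both human fingerprints beside the uncorrected macaque one, and do not read missing human streamlines as an evolutionary loss.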